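Where does a wrong assumption go? In crystallography, it can become an imaginary molecule. Force an enzyme's freshly made product into the relaxed position it hasn't yet adopted, and the signal left unaccounted for can pass for a reaction intermediate.

In evolution experiments, it can become a mutation rate. Describe continuously growing cells with tidy, separate generations, and you can reproduce a strongly favoured mutant's rise while exaggerating how often it appears. Either way, the error moves to whatever we left open.

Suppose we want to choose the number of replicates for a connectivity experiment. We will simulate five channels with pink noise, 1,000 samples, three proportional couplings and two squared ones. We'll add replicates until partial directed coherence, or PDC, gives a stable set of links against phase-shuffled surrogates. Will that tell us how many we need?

Every replicate inherits the same imposed structure, and so the same displaced error. Linearity is our version of tidy generations, and extra links are our imaginary molecules, probably arising as other channels stand in for squared terms. We could converge on a crowded, significant network that is wrong far beyond those two couplings.

Published experience is uneven, so check before counting replicates. Over about 100 realisations, tally every edge for PDC and for a nonlinear measure, partial mutual information on mixed embedding. Include band-limited couplings, which can defeat the latter. When testing at 5%, base your replicate count only on a method whose absent edges appear about 5% of the time or less.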